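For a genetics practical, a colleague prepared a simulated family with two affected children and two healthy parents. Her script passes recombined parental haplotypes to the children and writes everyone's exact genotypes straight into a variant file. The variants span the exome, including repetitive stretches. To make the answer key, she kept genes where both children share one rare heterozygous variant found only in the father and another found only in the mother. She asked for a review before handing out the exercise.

Most people would begin by requiring one variant from each parent, as she did, and here that is correct. The rule becomes risky when genotypes are inferred from sequencing reads. A caller can then overlook a parent's allele, particularly in repetitive sequence, and a true pair disappears. With such data, one lists the siblings' shared variants first and checks parental reads wherever the origin is unexplained.

Her file, however, is written directly from the simulated haplotypes. No reads are aligned and no genotypes are estimated, so a parent listed as reference really is reference. A variant in a repeat is recorded as faithfully as any other, and every transmitted allele appears in the parent who supplied it.

She should keep the filter unchanged. The remaining work is routine: confirm that the intended causal gene is in the key, state the frequency cutoff and variant classes in the handout, and list any other qualifying genes so that students get credit for finding them. The exercise can then go out.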